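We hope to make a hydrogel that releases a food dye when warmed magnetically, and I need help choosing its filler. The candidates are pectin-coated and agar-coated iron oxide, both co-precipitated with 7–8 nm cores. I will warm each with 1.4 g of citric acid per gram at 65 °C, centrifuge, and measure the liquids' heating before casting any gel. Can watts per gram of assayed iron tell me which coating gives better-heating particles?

That figure mixes how well the particles heat with how much of the iron is magnetic. Your citric acid treatment and spin often leave something like half the iron nonmagnetic, even with these coatings. The share varies widely with formulation, so both candidates can look too weak and their order can mislead you.

Give each finished liquid its own magnetic mass. Load a known volume into a magnetometer, freeze it at 250 K, and collect moments out to 5.5 T. After deducting the water background, follow the linear high-field segment back to zero field. This gives the spontaneous moment, m₀, free of the paramagnetic contribution.

The magnetic oxide concentration is c = m₀/(σ × aliquot volume). For your core size, use a working magnetization σ of 50 A·m²/kg and record it, as your answer will be proportional to it. Set 70% of c beside the assayed iron. If it is lower even with the smallest believable σ, the choice of mass matters.

Judge the two kinds of particle by heating power/(c × heated volume).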